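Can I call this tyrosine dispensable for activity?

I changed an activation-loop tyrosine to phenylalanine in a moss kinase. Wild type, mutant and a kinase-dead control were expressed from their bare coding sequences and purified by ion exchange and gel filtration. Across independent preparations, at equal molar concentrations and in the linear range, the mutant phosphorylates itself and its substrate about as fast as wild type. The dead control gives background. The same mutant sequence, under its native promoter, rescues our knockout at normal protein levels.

Best answer: Yes, report that the kinase tolerates phenylalanine at this position.

The time to hesitate is when the verdict rests on a fusion protein. A mutant can be active attached to MBP and nearly inactive attached to GST, even though wild type works with both, and replicates only repeat that construct's behavior.

Your proteins came from bare coding sequences, so no fusion partner was there to hide or exaggerate a defect. The rescue also agrees with the biochemistry. Subtract the kinase-dead background, express the mutant rates relative to wild type, and write it up.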